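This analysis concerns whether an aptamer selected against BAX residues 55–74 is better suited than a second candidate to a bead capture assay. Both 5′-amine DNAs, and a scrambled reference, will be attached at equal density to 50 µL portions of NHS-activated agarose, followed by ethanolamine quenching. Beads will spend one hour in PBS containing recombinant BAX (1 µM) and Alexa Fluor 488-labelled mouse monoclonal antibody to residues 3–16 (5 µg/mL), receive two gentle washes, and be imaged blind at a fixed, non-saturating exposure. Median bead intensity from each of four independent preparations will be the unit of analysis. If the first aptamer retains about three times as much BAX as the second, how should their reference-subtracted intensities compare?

I picture a BAX molecule entering the mixture. It spends an hour in detergent-free PBS, with little to drive activation or oligomerisation. Its 55–74 region is partly buried, which could limit capture, but the stated threefold retention already includes that. Its flexible N-terminus, carrying residues 3–16, should remain accessible whichever aptamer holds it.

Will it meet an antibody? At 5 µg/mL, IgG is about 33 nM, or 67 nM in binding sites, against 1,000 nM BAX. At most about 7% of BAX molecules therefore carry antibody, and free BAX competes for it. That dims the signal, but captured molecules come from the same partly labelled pool on both bead types, so the proportion survives. An antibody bridging two captured molecules could survive washing better and skew the ratio somewhat, though two gentle washes give limited opportunity for that enrichment.

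Could the antibody instead stick to beads without BAX? It meets quenched, hydrophilic agarose and equal densities of DNA, so general sticking should be low and removed by subtracting the scrambled reference. To distort the comparison, it would need to bind one particular sequence at a level rivalling the BAX signal. That is unlikely for an antibody that neither aptamer was selected against, and beads incubated without BAX would readily confirm it.

I expect the first aptamer's reference-subtracted intensity to be about three times the second's, provided both are clearly above the reference. That would favour the first for capture under these conditions.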